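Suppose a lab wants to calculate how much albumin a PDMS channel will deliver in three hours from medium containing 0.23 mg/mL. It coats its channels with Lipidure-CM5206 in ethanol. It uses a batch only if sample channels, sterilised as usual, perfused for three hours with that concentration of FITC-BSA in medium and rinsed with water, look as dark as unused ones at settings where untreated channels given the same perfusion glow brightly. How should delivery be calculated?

The telling detail is the rule for accepting a batch. It examines the same protein, at the same concentration and for the same duration as the experiment, after the usual sterilisation.

Start from conservation of mass. Once the channel is filled, flow Q at concentration C brings in QCt over time t. If the walls retain a mass A, the amount delivered is M = QCt − A.

Dropping A merely because a channel has been coated would be unsafe. With some ways of applying it, or one at any rate, Lipidure in pure ethanol leaves PDMS still adsorbing albumin. That is why the usual choice is 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform, which makes A smaller.

Here, though, retention is examined directly. The bright untreated channel shows that the imaging detects bound albumin, and the accepted channels sit at background. A coating from the mixture could look no darker.

Thus A can be neglected and M = QCt. The lab should keep coating from ethanol and multiply the delivered volume by 0.23 mg/mL.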